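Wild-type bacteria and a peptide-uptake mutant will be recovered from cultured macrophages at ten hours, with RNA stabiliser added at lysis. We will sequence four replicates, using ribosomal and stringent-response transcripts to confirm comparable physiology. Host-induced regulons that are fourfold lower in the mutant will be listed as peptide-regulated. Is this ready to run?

Comments: Expression changing during recovery is the usual objection, and the stabiliser answers it.

The weak point is treating a standing level as proof of function. Levels can hide very different rates of turnover. Macrophages with less of a fat transporter on their surface can actually import more fat, possibly because the transporter cycles out from an internal store.

Here, normal housekeeping proportions can coexist with an inability to induce any gene. Every regulon that wild type turns on could then enter your list as peptide-regulated. Add a direct test before running.

1. Give both strains an anhydrotetracycline-inducible fluorescent reporter and check it in culture. Constitutive fluorescence won't do, since old protein persists.
2. Inside macrophages, pulse with 300 ng/mL or vehicle for two hours, at one and ten hours in separate wells.
3. Score responders among independently labelled bacteria, and take viable counts.
4. Provided wild type responds, read loss of an early response in viable mutants as quiescence. Pursue specific regulation if the late response holds.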